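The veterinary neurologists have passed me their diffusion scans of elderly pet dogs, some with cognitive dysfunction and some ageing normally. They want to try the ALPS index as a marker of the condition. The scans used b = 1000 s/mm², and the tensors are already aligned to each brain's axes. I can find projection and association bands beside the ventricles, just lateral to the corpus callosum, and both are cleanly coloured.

The corpus callosum is close enough to send left–right fibres through my bands. Those would boost Dxx, and hence ALPS, while leaving colour clean and FA unremarkable.

So I will draw on a colour FA map with voxels turned black wherever the middle eigenvalue exceeds about 1.8 times the smallest, keeping every region off the black. I cannot assume that this λ2/λ3 limit suits dogs, so I will test it against known crossings and coherent tracts before fixing it. Masking might also cost real perivascular signal, so the vets will get unmasked measurements too.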